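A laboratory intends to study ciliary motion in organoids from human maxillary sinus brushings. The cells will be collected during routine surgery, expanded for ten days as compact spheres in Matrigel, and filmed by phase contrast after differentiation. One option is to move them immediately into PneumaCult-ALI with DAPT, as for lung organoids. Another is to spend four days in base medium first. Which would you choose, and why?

Model answer. The important detail is that a three-dimensional culture will be asked to mature while it has little interior space. When a tissue's specialised face points inward, crowding probably prevents it from elaborating mobile structures. A procedure devised for hollow specimens makes no allowance for this.

Swab-derived nasal organoids can behave this way: most stay solid in the medium that keeps lung organoids hollow, and few then show beating. Compact sinus spheres invite the same suspicion. An immediate switch might understate their capacity to ciliate, and the laboratory might wrongly attribute that to sinus disease.

I would favour the second option, while testing it, since results even in nasal cultures differ from lab to lab and may not extend to the sinus. Split each donor's wells between the two routes. For pretreatment, use Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, leaving out growth factors and DAPT, and renew it after two days. By day 4, lumens should be more numerous and wider if the step is working. Then supply complete PneumaCult-ALI with 10 µM DAPT every other day. After 6–10 days of differentiation in each arm, score beating in all organoids, and adopt the pretreatment if it raises that fraction.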